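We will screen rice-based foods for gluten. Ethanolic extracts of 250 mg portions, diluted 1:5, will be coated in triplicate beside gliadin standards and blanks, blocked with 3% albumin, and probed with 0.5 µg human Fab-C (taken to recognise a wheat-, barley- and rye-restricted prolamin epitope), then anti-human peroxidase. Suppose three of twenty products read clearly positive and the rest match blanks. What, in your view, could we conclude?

You could conclude that three of the twenty products contain detectable prolamin from wheat, barley or rye, and that none was detected in the other seventeen. That is a sound screening result.

The main alternative to consider is that something in rice extract binds Fab-C or the secondary antibody, since ethanol also extracts rice's own prolamins and these will coat the wells. For that to explain the positives, the signal would have to arise from rice itself, and it should then appear across most of a panel of rice-based foods. Instead, seventeen extracts match the blanks, which makes them a useful check on background from the food. Rice prolamins also lack the epitope on your stated assumption, and plant ingredients give an anti-human antibody no natural target. Clear signals in triplicate, with working gliadin standards and clean blanks, are therefore best explained by gluten-containing cereal in those three products.

Because the epitope is shared, the result does not identify which of the three cereals is present, or whether it entered as an ingredient or through carry-over. The negatives should be reported as not detected by this assay, which is a narrower statement than certification below 20 mg/kg. The three positives are the products to follow up with their manufacturers, and to quantify if a labelling decision depends on them.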